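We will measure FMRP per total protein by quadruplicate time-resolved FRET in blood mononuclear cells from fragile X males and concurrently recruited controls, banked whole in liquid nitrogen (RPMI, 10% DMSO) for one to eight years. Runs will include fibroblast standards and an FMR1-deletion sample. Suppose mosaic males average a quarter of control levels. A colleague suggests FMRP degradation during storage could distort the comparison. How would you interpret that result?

I'll first ask what could degrade FMRP in that freezer. Proteolysis needs molecular mobility, and in liquid nitrogen the cells are well below the glass transition, at around −130 °C, where it effectively stops. Eight years should look much like one. Losses mainly occur during freezing and thawing, which every sample undergoes once, whatever its age.

How large would the effect need to be? To create this result, storage would have to remove three quarters of the FMRP from the mosaic samples while sparing controls. Concurrent recruitment should give both groups similar storage times, so even a slow proportional loss would largely cancel. Plotting control values against years banked would answer your colleague at no cost, and I'd expect a flat line.

I also wonder whether an assay standardised on cultured fibroblasts transfers to thawed blood cells. It relies on intact epitopes, low background and total protein that comes from the cells of interest. Freezing cells whole preserves the epitopes, provided lysis is prompt and includes protease inhibitors. Time-resolved detection suppresses autofluorescence, and the deletion sample defines zero. Your stated medium contains no serum to inflate total protein, and ordinary washing removes the medium itself. Variable red cell or platelet carryover could add scatter, but I see no reason for a fourfold bias between groups.

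I'd read the result as a real reduction: mosaic males average about a quarter of control FMRP in their blood mononuclear cells, consistent with residual expression from premutation or unmethylated alleles. Individuals will probably vary widely around that mean, and blood needn't match brain exactly, but storage degradation is not a credible explanation for the difference.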